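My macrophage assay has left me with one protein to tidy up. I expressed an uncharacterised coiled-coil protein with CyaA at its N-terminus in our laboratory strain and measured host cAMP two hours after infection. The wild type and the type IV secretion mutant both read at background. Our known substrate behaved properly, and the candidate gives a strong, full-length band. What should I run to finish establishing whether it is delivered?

Most people would first add replicates, but those repeat any bias in the construct. An abundant, intact fusion can be undeliverable, and some substrates enter cells efficiently only with C-terminal CyaA, despite the usual C-terminal signal rule. Mark your result inconclusive.

Build candidate–CyaA with the same backbone and promoter, removing the candidate's stop codon. Check expression and run both versions in both strains with your controls. Reproducible cAMP above background that falls in the mutant supports delivery, whichever version produces it. If neither does, report "translocation not detected in either orientation at two hours".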